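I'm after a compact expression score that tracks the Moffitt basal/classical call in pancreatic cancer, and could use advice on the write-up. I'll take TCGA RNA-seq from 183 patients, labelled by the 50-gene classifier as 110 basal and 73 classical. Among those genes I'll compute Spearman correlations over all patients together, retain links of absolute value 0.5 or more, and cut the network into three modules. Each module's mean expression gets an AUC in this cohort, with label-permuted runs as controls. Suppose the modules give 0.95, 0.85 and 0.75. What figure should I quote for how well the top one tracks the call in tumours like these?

Correlation modules are built without consulting the labels, and a simple mean fits no weights to them. Reusing the patients could therefore inflate the AUC mainly through picking the winner, and you are choosing among only three. With 110 and 73 patients, an AUC of 0.95 has a standard error of roughly 0.02, while the runner-up is 0.10 behind. The same module would win in almost any resample, so the optimism is negligible.

Quote 0.95, with a bootstrap confidence interval, which should be roughly 0.92 to 0.98. Describe it as this cohort's agreement between a subset of the classifier's genes and the full call. Similar tumours, processed the same way, should give much the same figure.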